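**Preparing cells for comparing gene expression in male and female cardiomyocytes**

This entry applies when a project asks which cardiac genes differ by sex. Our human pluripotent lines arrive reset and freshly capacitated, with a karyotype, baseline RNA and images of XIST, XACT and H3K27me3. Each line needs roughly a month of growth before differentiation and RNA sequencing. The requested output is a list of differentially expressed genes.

The month of growth is when female lines can lose their newly restored X inactivation, allowing reactivated genes to pose as sex differences.

1. Freeze vials on arrival, because changing medium will not repair an eroded culture.
2. **Grow all lines in E8.** Maintaining Wnt inhibition with XAF (XAV939, Activin A and FGF2) seems protective, but XIST is lost sooner there. Treat male lines identically so that medium is not confounded with sex.
3. Repeat the imaging of female lines at three weeks and at harvest. The advantage of E8 is temporary and rests on little evidence, so each line needs checking.
4. Count cells that have lost both the XIST cloud and the H3K27me3 domain, and thaw again if their share keeps growing. XACT alone misleads because a new inactive X may still express it.
5. Verify silencing of X-linked hits by single-cell allelic expression, remembering that some genes normally escape. Chromosome-wide marks cannot vouch for individual genes.
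6. Use unreset cells for questions involving imprinting, since resetting erases most imprints and capacitation does not restore them.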